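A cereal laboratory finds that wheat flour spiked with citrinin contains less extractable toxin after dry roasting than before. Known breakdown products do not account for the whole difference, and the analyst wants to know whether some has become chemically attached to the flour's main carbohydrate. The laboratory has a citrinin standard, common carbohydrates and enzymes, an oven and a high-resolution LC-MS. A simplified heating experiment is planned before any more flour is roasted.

A quick experiment with methyl α-D-glucopyranoside, the customary starch substitute, could wrongly rule out binding. For unknown reasons, it consumes citrinin while yielding at most traces of identifiable conjugates. Neither the empty chromatogram nor the amount of toxin lost tells you how much binds to starch. Use starch itself, and digest it into measurable pieces.

1. Combine 100 mg soluble starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile) in triplicate. Include starch-only and citrinin-only controls.
2. Evaporate overnight and heat uncapped at 140 °C for 60 minutes.
3. Add 2 mL water and 100 µL heat-stable α-amylase. Incubate at 95 °C for 30 minutes with occasional shaking.
4. Cool, mix 200 µL supernatant with 800 µL acetonitrile, and centrifuge at 15,000 g for 10 minutes.
5. Dilute with water to 40% acetonitrile and run reversed-phase LC-MS with positive electrospray.

The intact ester is barely visible, so calculate targets as citrinin + sugar − H₂O − CO₂. Extract [M+H]⁺ at m/z 369.1544 for glucose, 531.2072 for the disaccharide and, less certainly, 693.2600 for the trisaccharide. Expect several isomers and a weaker, further dehydrated glucose product at 351.1438.

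Accept peaks that match within 5 ppm, elute before citrinin, exceed twice the digested starch blank and are absent from citrinin heated alone. Look for the fragment at m/z 207.102. As a positive control, heat 20 µg citrinin dry with 200 µg glucose at 160 °C for 10 minutes. Substituting ¹³C₆-glucose should shift the products by 6.020 Da.

These checks matter because the evidence is limited to spiked materials and the structures lack NMR confirmation. Calibration against citrinin is semiquantitative and probably reads low, owing to incomplete digestion and weaker ionization. The conjugates' toxicity is untested.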